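Dear student,

Two plates of the same leaf cells, one lit and one dark, can show the same tagged protein in different places. In light it reaches the chloroplast's internal membranes, while in darkness it can wait in the surrounding fluid, probably lacking the proton gradient needed for insertion. Making and addressing a protein, in other words, leaves its delivery unsettled.

That brings me to your plan.

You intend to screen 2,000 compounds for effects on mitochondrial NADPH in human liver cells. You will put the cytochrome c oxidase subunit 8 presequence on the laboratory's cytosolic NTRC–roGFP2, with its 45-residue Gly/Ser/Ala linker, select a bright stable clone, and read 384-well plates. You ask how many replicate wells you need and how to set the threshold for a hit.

Both numbers depend on where the light is coming from, and choosing a bright clone tests production alone. Your sensor may be in the position of the protein on the dark plate, abundant but short of its goal, with the cytosol as its waiting place. In fact, that is what this construct does. Your wells could agree beautifully while the screen picked out cytosolic effects and missed compounds acting only in the matrix.

The botanist can turn on a lamp, but you will need to reclone. The 45-residue linker prevents mitochondrial accumulation, by a mechanism that nobody has established. A 30-residue version arrives with your ordinary presequence and responds just as well to NADPH in vitro, so make that change before spending time on stronger signals.

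Check the shortened sensor against a mitochondrial marker before selecting clones, and give your inactive control the same linker. Then run a pilot plate of vehicle wells and wells with perturbed NADPH supply. Set your replicate number and threshold from the scatter and response of that verified 30-residue line.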